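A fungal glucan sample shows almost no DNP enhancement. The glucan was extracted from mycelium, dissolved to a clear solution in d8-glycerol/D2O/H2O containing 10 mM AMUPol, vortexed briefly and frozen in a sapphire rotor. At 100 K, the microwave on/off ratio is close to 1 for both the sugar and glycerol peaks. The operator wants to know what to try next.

With intact mycelium, simple mixing can leave the radical too far from the wall polymers, and the remedy is 10–15 minutes of grinding in the solution. This glucan is dissolved, so there is no wall to penetrate and vortexing is sufficient. The unenhanced glycerol also points to the radical or instrument. Follow the routine checks. Confirm that microwaves reach the probe and that the field is set correctly by running a standard sample. If the standard enhances normally, remake your solution with fresh AMUPol, mix as before and repeat the on/off measurement.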